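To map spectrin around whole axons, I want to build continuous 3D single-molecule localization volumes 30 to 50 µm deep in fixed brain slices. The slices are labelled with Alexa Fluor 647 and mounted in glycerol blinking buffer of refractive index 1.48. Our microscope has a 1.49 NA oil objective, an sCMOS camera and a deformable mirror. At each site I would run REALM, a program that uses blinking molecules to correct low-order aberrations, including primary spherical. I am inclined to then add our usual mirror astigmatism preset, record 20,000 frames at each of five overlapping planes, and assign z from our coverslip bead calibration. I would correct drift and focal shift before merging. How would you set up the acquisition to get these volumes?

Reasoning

The z values will only be right if a molecule deep in the slice forms the same image as a bead on the coverslip. Will it? Tissue adds coma and stray astigmatism, but those are low-order errors that REALM should remove at each site. Drift and focal shift would misplace the planes, but both are corrected before merging. Background will cost precision, though Alexa Fluor 647 is bright enough that I doubt it will be decisive.

Is the buffer close enough to oil, at about 1.518? The path error per unit depth is the difference in n cos θ between the media. On axis that is 0.038, or 1.9 µm at 50 µm depth. For rays at NA 1.4 it is 0.587 minus 0.480, or about 5.3 µm, and it climbs steeply beyond that. Refocusing and primary spherical correction absorb most of this, but they cannot follow the sharp rise at the pupil edge. Higher-order spherical aberration therefore remains, growing with depth, and the beads have none of it.

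Would that matter if the spots look sharp? The astigmatism preset acts most strongly on those same outer rays. If they no longer focus with the rest, the spot's ellipticity can change more weakly with z. The bead curve would then misassign depths, probably squeezing each plane into a thin slab and leaving gaps. Shifting the planes or collecting more frames cannot restore that lost encoding.

I think distorted or discontinuous volumes are a likely risk with the preset and coverslip calibration, although I cannot predict the severity. I would keep REALM and the five planes, with two changes. First, tune the astigmatism at each site after correction, increasing it until ellipticity changes clearly through focus. Second, assign z from a calibration made at that depth and mirror setting, using embedded beads or a model fitted to the blinking molecules, and space the planes so that their measured usable ranges overlap.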